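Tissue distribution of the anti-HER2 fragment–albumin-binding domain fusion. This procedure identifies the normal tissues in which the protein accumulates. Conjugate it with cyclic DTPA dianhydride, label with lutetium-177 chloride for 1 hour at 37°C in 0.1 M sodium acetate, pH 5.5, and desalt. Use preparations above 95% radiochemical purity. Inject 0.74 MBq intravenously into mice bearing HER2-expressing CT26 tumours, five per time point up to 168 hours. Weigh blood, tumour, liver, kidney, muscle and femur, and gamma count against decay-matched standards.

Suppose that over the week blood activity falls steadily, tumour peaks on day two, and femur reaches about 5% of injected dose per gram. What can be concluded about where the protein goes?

A gamma counter detects lutetium-177 whether it is attached to the fusion protein, trapped in a catabolite or free of the chelator. Tissue counts represent protein only as far as the label stays attached, and 95% radiochemical purity establishes that only at injection.

The chelator is the weak point. Cyclic DTPA dianhydride uses one of its five carboxylates to form the amide link, leaving an acyclic complex that holds lutetium considerably less securely than DOTA or backbone-substituted DTPA. Albumin binding keeps the conjugate circulating for days, giving ample time for metal to be lost to competing ions and proteins. Released lutetium deposits in bone mineral and stays there, with some also going to liver. Taking the mouse skeleton as roughly 2 g, a femur value of 5% per gram implies something like a tenth of the dose in bone. Gradual release over a week could readily supply that, whereas initial impurity could supply only part.

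Protein in marrow blood could also contribute, but that signal should fall with blood activity. Specific binding is unlikely, since a typical human HER2 binder has no substantial target in mouse bone. If no protein accumulated in bone at all, a leaking label would still give falling blood counts, a tumour peak and a radioactive femur.

The femur signal is therefore most likely released lutetium and should not be reported as protein accumulation. The blood and early tumour data are consistent with prolonged circulation and tumour delivery, although HER2 specificity needs a blocked or HER2-negative comparison. Late values describe the radionuclide, with liver and kidney also including retained catabolites. The study should be repeated with a DOTA conjugate, or CHX-A″-DTPA if mild labelling is essential. Checking serum stability with an EDTA challenge and counting flushed bone separately from marrow would test the explanation, which predicts activity in the mineral and a marked fall with the better chelator.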